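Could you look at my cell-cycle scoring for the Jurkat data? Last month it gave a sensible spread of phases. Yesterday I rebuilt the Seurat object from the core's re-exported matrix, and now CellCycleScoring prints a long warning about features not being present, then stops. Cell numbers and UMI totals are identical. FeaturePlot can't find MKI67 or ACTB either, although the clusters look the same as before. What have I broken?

Your data are probably intact, but the new export most likely uses Ensembl IDs instead of gene symbols. That would preserve counts and clusters while breaking every lookup by name, including Seurat's cell-cycle lists.

Run head(rownames(obj)) and match what you see:

1. If names start with ENSG, reload with symbols. For 10x files, use Read10X(data.dir, gene.column = 2), after checking that the second column of features.tsv.gz contains them. For a plain matrix, map the IDs using the core's annotation, stripping version suffixes from both sides if necessary.
2. If names combine symbols with IDs or a genome prefix, strip the extra text from the matrix row names.
3. If names are just numbers, the gene column was not used on import. Read the table again with row.names = 1.

Make the change on the count matrix and rebuild, since renaming features inside a Seurat object is error-prone. Keep the ID wherever a symbol is missing, and use make.unique() for duplicates.

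Then check sum(cc.genes.updated.2019$s.genes %in% rownames(obj)), which should be close to 43. Run NormalizeData before CellCycleScoring, and compare phases by barcode with last month's object. They should agree almost completely.

If the export has no usable annotation, ask the core for its features file. Meanwhile, you can copy the old scores across with AddMetaData, provided the barcodes match.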